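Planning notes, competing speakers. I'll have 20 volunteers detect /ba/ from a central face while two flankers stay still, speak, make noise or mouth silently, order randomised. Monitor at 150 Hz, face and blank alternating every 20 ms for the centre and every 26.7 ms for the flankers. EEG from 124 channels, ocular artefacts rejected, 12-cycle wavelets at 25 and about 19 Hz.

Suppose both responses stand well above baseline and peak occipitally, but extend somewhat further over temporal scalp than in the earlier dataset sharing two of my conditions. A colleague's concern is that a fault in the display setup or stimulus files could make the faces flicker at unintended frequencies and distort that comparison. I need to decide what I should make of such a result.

At 150 Hz a frame lasts 6.67 ms, so I get three frames per phase for the centre and four for the flankers. Full cycles then run at 25 and 18.75 Hz, with no fractional frames. Could the wavelets mix them? Their spectral standard deviations are roughly 2.1 and 1.6 Hz against a 6.25 Hz gap, so leakage should be slight.

Next I weigh the display fault. One extra frame per phase would move the tags to 18.75 and 15 Hz, and a 60 Hz fallback with the same frame counts would give 10 and 7.5 Hz. Neither fits strong responses at both intended frequencies. Occasional dropped frames would weaken the responses a little, but I see no reason for them to shift activity towards temporal scalp.

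I would read the result as successful tagging of visual responses to the centre and flankers, and proceed with the condition comparisons. I would report the wider temporal spread descriptively, since different participants, referencing or signal strength could easily produce it. It doesn't point to faulty flicker, nor does it alone establish additional auditory or multisensory sources.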